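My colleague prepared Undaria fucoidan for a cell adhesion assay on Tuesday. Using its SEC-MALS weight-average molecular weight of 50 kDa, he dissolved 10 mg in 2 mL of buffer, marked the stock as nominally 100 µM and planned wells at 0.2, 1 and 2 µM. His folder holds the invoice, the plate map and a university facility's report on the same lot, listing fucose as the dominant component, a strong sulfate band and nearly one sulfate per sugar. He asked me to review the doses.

His preparation is sound, and he can proceed. A molecular weight misleads when it is the only support for the name on a bottle, because a powder without detectable fucoidan can still give a reasonable size. Here an independent facility has established fucose and sulfate in the very lot he weighed. Repeating that work is unnecessary, so the review comes down to ordinary dosing.

First, confirm the stock. Dissolving 10 mg in 2 mL gives 5 mg/mL, or 5 g/L. Dividing by 50,000 g/mol gives 0.0001 mol/L, which matches the 100 µM on his tube.

Second, convert the doses. At this molecular weight, 1 µM corresponds to 50 µg/mL, so his three treatments contain 10, 50 and 100 µg of powder per milliliter.

Third, make the dilutions. For 1 mL of each treatment, take 2, 10 or 20 µL of stock. Add 18, 10 or 0 µL of buffer, respectively, and then 980 µL of medium. He can scale these volumes up to cover his replicates and make the smallest transfer easier.

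Fourth, prepare the vehicle control from 20 µL of buffer and 980 µL of medium. Every well then receives the same proportion of buffer, and he can run the plate and compare each treatment with that control as usual.

Fifth, write it up as fucoidan, giving the supplier, lot number and facility report. He should list mass concentrations alongside the molarities and state that the conversion used the weight-average molecular weight. The word "nominally" is appropriate, since the chains vary in length and the weighed powder includes some moisture.

Whether this fucoidan affects adhesion is now for the assay to answer.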